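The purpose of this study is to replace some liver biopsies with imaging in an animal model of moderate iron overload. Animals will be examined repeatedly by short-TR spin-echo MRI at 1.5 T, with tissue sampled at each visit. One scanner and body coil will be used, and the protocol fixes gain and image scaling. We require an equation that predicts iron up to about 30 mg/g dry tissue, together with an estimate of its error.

Primary predictor: We will use mean liver signal without a reference tissue. Normalising to muscle is meant to correct differences in scanner scaling, which our protocol already holds steady. It would also pass muscle variability into each estimate, and at short TR in this iron range the net result can be poorer precision. A slight benefit would be expected only with TR around 1200 ms.

Measurement: A reader will outline roughly 10 × 10 mm of homogeneous liver on a central slice, excluding vessels and artifacts. Its mean is S. An equal area of paraspinal muscle on that slice will supply M for a secondary analysis.

Calibration: We will fit ln(iron) = a + b × S, with S on its original scale. Passing–Bablok regression will give an initial line, which should slope downward. The final fit will account for repeated visits through a mixed model, with animal as a random effect and residual variance allowed to vary with signal. Iron will be predicted as exp(a + b × S).

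Comparison: The same model will be run with S/M. The ratio will replace S only if it reduces residual scatter within our target range. We will not select by rank correlation, which can be identical for predictors of differing precision.

Validation: All visits from each animal will be omitted in turn and predicted from the remaining animals. Percentage differences from biopsy will be plotted for both predictors. Our preference for liver alone rests on narrow evidence, more trustworthy in direction than in size, so we assume no particular improvement.

Stability and scope: A phantom will be imaged at each session to detect drift. Since S has arbitrary units, any change in scanner, coil, gain or scaling will invalidate the equation and require a reference or relaxometry. Ratios may also differ between scanners. Surface coils, fibrotic livers and patients would need their own validation.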